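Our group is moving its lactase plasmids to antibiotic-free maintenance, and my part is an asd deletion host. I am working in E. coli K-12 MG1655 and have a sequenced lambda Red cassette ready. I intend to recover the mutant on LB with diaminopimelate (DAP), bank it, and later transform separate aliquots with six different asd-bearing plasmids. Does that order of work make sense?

Rejecting this plan because it passes through a DAP-fed, plasmid-free strain would cost you a helper construct you do not need. That concern arises in Vibrio natriegens, where added DAP seems not to rescue loss of synthesis and a complementing gene should precede the final deletion. Your host is E. coli K-12, which takes up DAP and whose asd mutants are routinely grown on it. Go ahead in the order you propose.

Electroporate the cassette, and include DAP at 50 to 100 mg/L in both the recovery broth and the selective plates. LB supplies the amino acids the mutant also needs. Restreak candidates, confirm the deletion with primers outside the homology arms, and check that they grow with DAP but fail without it. Remove the resistance marker and cure the editing plasmids, keeping DAP present throughout because growing cells lyse without it.

Then bank the strain and prepare competent cells from a supplemented culture. Transform each lactase plasmid, allow recovery with DAP, and select on plain LB.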